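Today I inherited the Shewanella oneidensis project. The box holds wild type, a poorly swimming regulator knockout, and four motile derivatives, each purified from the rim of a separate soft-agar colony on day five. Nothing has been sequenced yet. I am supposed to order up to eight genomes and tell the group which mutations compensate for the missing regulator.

Five days in soft agar can select faster spreaders even from wild type, so a gene hit in all four derivatives might only reflect the plates. I need to run wild type under identical conditions and purify two independent rim isolates. I'll sequence those, both parents and the four derivatives, then subtract parental variants. Genes hit in both backgrounds go down as probable assay adaptations. I'll group the knockout-specific changes by pathway, looking for different lesions that would counteract the same defect. Those remain candidates until I rebuild them in the unselected knockout.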